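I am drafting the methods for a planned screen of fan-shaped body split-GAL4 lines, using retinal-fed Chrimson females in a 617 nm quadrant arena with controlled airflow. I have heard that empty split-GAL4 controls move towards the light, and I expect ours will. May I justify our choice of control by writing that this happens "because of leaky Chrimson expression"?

No, because the cause is unknown. Leaky expression is one possibility, and a visual response, perhaps dependent on genetic background, is another. You can state the behaviour firmly: empty split-GAL4 controls are reproducibly attracted under these conditions, and empty GAL4 controls are not.

That alone justifies your design, since it means a line scoring zero may be driving avoidance. Interleave empty split-GAL4, crossed to the same Chrimson stock, with your lines in the same arena, and report each mean preference minus the control's. In the methods, describe the attraction and delete the "because" clause.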